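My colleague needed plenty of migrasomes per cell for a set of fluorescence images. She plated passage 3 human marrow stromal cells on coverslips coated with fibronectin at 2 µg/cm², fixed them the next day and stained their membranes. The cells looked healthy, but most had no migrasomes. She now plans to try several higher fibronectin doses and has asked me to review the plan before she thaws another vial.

A fibronectin series cannot reveal a better coating. These cells also make migrasomes while stationary, as their edges retract, so a surface chosen for crawling may miss the best yield. She should try poly-L-lysine at 5 µg/cm² and fix at 24 hours. It tends to give more per cell than fibronectin, collagen IV or laminins, probably by anchoring fibres better. Support for that ranking is narrow, so she should keep fibronectin controls at the same density and compare median counts in three independent experiments.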